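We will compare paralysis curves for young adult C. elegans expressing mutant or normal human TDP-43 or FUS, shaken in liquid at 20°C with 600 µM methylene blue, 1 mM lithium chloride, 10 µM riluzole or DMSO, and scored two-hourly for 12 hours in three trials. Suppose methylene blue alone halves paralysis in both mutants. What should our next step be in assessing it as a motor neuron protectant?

If I imagine this lead eventually failing despite clean controls, my first suspect is the liquid assay. Swimming brings on paralysis in hours that takes days on plates, so methylene blue, a redox cycler, might simply relieve the energy demand or oxygen stress of exercise. Every control shares those conditions and could not reveal that. For the result to mislead, though, swimming would have to cause a largely different defect from the one that develops with age. The same mutant proteins drive both, and the normal-protein strains show how much paralysis the liquid itself causes. I think it more likely that swimming exposes the same neuronal weakness early, so I would expect some protection to carry over, although not necessarily a halving.

My second suspect is reduced transgene expression, which could rescue both mutants if they share a promoter. That would require a substantial fall in existing protein within hours, which seems unlikely, and it is easily checked in the follow-up. What remains is that movement reports function, so better swimming does not yet tell me whether the neurons are structurally preserved.

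I would therefore treat methylene blue as a real hit and next test it in worms ageing on plates, scoring paralysis daily for about 12 days of adulthood in both mutants and their normal-protein controls. I would use a dose range, roughly 6 to 60 µM initially and higher if tolerated, because chronic exposure differs from a 12-hour bath. In the same cohorts I would count axon breaks and cell loss with a motor neuron marker such as unc-47p::GFP, and measure TDP-43 and FUS by immunoblot. Delayed paralysis with better preserved neurons at unchanged protein levels would support calling it a motor neuron protectant in worms and justify moving to a vertebrate model.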